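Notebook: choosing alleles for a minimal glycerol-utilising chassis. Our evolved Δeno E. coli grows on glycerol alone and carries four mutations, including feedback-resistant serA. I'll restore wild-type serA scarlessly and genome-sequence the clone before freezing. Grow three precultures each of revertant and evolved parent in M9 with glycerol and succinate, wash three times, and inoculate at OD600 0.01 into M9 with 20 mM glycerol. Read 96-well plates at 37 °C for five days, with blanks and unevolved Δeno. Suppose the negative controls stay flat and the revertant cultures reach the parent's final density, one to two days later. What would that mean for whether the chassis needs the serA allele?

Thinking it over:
Reaching the same density would tempt me to call the allele helpful but dispensable. Without enolase, though, glycerol carbon needs another way into lower metabolism, presumably from 3-phosphoglycerate through serine to pyruvate. Wild-type SerA is inhibited by serine, so the revertant should throttle that very route. What else could produce late growth?

Carried-over succinate or internal reserves might support a division or two, but after three washes they cannot take OD600 0.01 to full density, and unevolved Δeno should benefit too. Contamination or splashes from parent wells also fit poorly with every revertant culture growing while blanks and negative controls stay flat.

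Fresh evolution is much harder to dismiss. Each well starts with a million or two cells that already carry three of the four mutations, and I am selecting for five days for anything that replaces the fourth. Many changes in SerA's regulatory domain could weaken feedback, and amplification or increased serine deamination might also serve. Such variants could arise in the permissive precultures. If they doubled every two to three hours, a two-day delay would allow sixteen to twenty-four doublings, enough to cover a start from a handful of cells. Sequencing before freezing would miss them, all three cultures could acquire them, and flat unevolved Δeno offers no reassurance because it may be several mutations from growth. Final density mostly reflects the glycerol supplied, whichever genotype consumes it.

So that result would leave the requirement unresolved. Suppressors are a serious risk, although slow growth or physiological adjustment with wild-type SerA remains plausible. I'll keep the allele in the design and isolate clones from each late culture, passage them with succinate, then retest them on glycerol beside the frozen revertant. I'll also genome-sequence them, including copy number. Losing the delay alongside new mutations would mean the allele needed replacing. Only if the delay recurs in genetically unchanged cells will I call it dispensable.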